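Read hastily, a better ratio in the virus-free influenza assay looks like rescue of the weaker of two competing reporter genes. Yet extra polymerase alone can lower its output, possibly by making a partner protein scarce. The ratio improves because the reference, that reporter tested alone, sinks further.

I find something similar in plant hormone sensors, where a degradable fluorescent protein is divided by a stable one. At the shoot tip's centre, the ratio can dip without any degradation tag, mimicking signalling. Nobody knows why. Neither ratio can be trusted to describe its numerator.

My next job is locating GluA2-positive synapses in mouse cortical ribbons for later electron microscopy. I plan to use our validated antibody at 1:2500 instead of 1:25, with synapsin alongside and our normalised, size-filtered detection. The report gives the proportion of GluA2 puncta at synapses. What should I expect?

My denominator comes from the stain I am weakening, so it can sink like that reporter reference. Here both counts reportedly fall about equally, which would give me a reassuring report and far fewer targets. A plant-style baseline correction wouldn't bring them back.

On the thin evidence available, I expect a similar proportion but only a half to an eighth of the synapses. I'll pilot 1:25, 1:125 and 1:2500 at one cutoff, and keep a dilution that preserves synapses per volume. I'll use the proportion mainly when comparing rival GluA2 antibodies.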